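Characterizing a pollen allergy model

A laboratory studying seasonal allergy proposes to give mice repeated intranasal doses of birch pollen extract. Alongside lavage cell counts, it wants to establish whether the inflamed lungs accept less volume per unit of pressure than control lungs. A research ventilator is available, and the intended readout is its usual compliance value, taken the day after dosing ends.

A single readout may overlook a deficit. Female BALB/c mice recently given repeated house dust mite lose about a third of their compliance in full-range loops from degassed lungs, yet little in partial loops and hardly any by oscillometry. Whether pollen behaves likewise needs checking.

In several exposed and control mice, record the usual measurement, then degas the lungs by oxygen absorption, a terminal step requiring deep anesthesia. Take them up to 40 cmH₂O and down to −10 cmH₂O. Let the two percentage deficits guide the choice of endpoint, and state findings for that maneuver alone.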